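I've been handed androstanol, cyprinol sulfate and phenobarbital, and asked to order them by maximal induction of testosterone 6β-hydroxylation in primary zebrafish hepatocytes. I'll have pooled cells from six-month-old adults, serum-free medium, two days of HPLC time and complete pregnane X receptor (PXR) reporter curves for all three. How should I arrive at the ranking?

The ready-made curves describe the right receptor in the wrong cellular surroundings. Equal additions to two kinds of culture needn't produce equal exposures, because one may steadily use up a compound that the other leaves alone. Any ranking copied across would then favour whatever gets used up.

For me, the likely beneficiaries are the steroid and the bile salt. Their faster clearance by hepatocytes hasn't been demonstrated, but both do underperform there. Copying the reporter order would wrongly put androstanol above phenobarbital.

So I'll take the concentration ranges from the reporter, since those transfer reasonably, and measure the maxima myself, since those may not. I provisionally expect phenobarbital to reach twice androstanol's activity, although zebrafish lack the constitutive androstane receptor, and cyprinol sulfate to do very little.

Each compound gets a 48-hour series with vehicle and viability controls. Androstanol will straddle 20 μM, cyprinol sulfate its reporter midpoint, and phenobarbital 0.9 mM, continuing to about 3 mM. I'll save medium to check for loss of parent compound, quantify the 6β product on its own, and rank the three by the maxima of Hill fits to the hepatocyte data.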